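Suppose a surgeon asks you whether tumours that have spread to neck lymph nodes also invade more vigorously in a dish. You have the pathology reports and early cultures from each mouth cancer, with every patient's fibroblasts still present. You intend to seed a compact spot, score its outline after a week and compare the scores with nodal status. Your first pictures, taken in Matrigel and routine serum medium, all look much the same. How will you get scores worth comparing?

An outline in these cultures reflects both where the cells travel and how far the fibroblasts drag the gel. Add collagen I to bring out invasion, and you invite enough dragging to tear the matrix down in around five days. Your comparison with nodal status could then reflect fibroblast contraction, and the most contractile cultures might give no score at all.

So hold the matrix still, using nothing but Matrigel at 4 mg/mL, and stimulate invasion with the feed. Combine complete Endothelial Cell Growth Medium 2 with an equal volume of centrifuged, filtered medium conditioned by cancer-associated fibroblasts. Use one frozen pool for all patients. Set 30 µL of gel per well of a 96-well plate for two hours, then spot on 5,000 cells in 5 µL.

On day seven, record area and perimeter²/(4π × area), which grows from one as the outline roughens. The method rests on limited evidence, so verify gel stability and the survival of both populations for every patient. Only then should you open the pathology reports.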